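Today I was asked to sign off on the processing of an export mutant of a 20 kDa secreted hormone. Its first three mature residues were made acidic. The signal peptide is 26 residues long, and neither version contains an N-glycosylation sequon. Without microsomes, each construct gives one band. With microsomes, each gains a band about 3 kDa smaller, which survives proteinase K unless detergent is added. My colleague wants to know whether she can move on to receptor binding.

She should go ahead, and I will score both proteins as translocated and cleaved using the ordinary precursor comparison.

Acidic residues at this position would concern me if an N-glycosylation sequon followed closely. They can then prevent glycosylation despite normal cleavage, leaving the mutant 2–3 kDa below a wild type that is glycosylated beside its working export motif. That outcome varies between mutants and labs, so it has to be checked with asparagine-to-glutamine standards and Endo H. This hormone has no sequon in either version, however. There is no N-glycan to lose and no acceptor to mutate, so those controls would add nothing.

The existing lanes answer her question. Removing 26 residues at about 0.11 kDa each predicts a drop of roughly 2.9 kDa, which fits. Each product is compared with its own precursor, so the added charges are present on both sides. Protection that disappears in detergent places the smaller product inside the vesicles. I will record normal processing and tell her to use these constructs for binding.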